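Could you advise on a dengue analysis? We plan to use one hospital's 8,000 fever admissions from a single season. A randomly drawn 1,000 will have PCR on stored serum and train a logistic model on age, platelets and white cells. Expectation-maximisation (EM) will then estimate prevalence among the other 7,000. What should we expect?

You are fixing part of a model and estimating the remainder, which can push errors into the estimate. Memory researchers meet this when they preset how many spots in a picture attract remembered dots, and end up misplacing the spots.

The trouble requires the fixed part to be wrong. EM assumes that cases and non-cases score as they did in training. Between hospitals that can fail, which is probably why EM tends to overstate dengue prevalence and confirmed local diagnoses are needed.

Your training patients, however, are a random draw from the very population you're estimating. There is no second site or season whose differences could be mistaken for disease. Expect an answer close to the PCR-positive fraction, give or take sampling error, and run EM as planned.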